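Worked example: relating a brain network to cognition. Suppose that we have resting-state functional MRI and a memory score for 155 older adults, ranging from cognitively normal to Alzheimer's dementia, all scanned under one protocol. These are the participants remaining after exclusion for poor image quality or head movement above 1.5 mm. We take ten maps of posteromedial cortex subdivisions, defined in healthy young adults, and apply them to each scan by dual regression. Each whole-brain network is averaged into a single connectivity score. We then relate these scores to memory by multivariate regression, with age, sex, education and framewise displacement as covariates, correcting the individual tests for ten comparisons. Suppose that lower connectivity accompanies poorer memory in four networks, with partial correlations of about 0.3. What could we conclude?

We could conclude that, across the range from normal ageing to Alzheimer's dementia, weaker connectivity in these four posteromedial networks is moderately associated with poorer memory, after allowing for age, sex, education and measured head movement.

The statistical support is good. With 155 participants and four covariates, a partial correlation of 0.3 gives a p value of roughly 0.0002, or 0.002 after correction for ten tests. Its 95% confidence interval is roughly 0.15 to 0.44. Each network accounts for about 9% of the memory variance left by the covariates, which is informative about the population but too little to predict an individual's score well.

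We might wonder whether maps from young adults suit older brains. A poor fit could lower connectivity scores, but it would have to track memory among people of the same age to create this result. The broad layout of these networks persists with ageing, dual regression estimates each person's own version, and averaging over a whole network reduces sensitivity to small boundary shifts. The young maps are therefore a reasonable reference, and they were chosen independently of the memory scores.

The four networks may share much of their variance, and the other six have not been shown to be unrelated to memory. Our finding is a cross-sectional association: people with poorer memory tend to have weaker posteromedial connectivity, whether that contributes to their impairment or reflects the same underlying disease.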